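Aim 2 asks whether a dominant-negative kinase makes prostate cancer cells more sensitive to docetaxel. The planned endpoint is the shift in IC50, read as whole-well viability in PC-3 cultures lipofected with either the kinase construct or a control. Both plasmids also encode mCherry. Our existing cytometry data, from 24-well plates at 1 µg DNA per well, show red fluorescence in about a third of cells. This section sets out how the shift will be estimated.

Nonexpressing cells would mask sensitization, so IC50 fitting will follow a DNA titration. Adding plasmid could backfire, because PC-3 reacts to it with interferon, and around 0.1 µg can yield far more expressing cells than 1 µg. Triplicates will receive 1, 0.5, 0.25, 0.1 or 0.05 µg with unchanged lipid volume. No filler plasmid will be added, since cells can sense that too. The benefit is unconfirmed for these constructs, so mCherry cytometry and viable counts will identify the lowest dose on the plateau. Both arms will then use that dose for the drug curves.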